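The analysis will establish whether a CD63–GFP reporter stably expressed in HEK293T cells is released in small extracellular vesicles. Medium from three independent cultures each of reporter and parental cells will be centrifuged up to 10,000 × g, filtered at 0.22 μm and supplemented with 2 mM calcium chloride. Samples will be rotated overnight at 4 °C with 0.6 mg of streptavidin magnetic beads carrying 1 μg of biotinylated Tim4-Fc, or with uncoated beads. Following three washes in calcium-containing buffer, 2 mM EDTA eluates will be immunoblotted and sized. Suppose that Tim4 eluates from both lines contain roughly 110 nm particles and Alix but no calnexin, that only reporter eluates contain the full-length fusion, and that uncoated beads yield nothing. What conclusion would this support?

I'll start with the fusion in the cell, from where it could be degraded in lysosomes, released in vesicles or shed in debris. The spins and filter remove cells, most debris and larger vesicles, along with some small ones. Cleaved GFP and small membrane fragments could still pass through, so its presence in the filtrate alone would tell me little.

At the beads, Tim4 binds exposed phosphatidylserine in the presence of calcium, leaving soluble GFP and vesicles without accessible lipid behind. I wonder whether secreted MFG-E8 could coat the vesicles and block capture. It would have to mask most sites on most vesicles to defeat multivalent binding overnight, and both lines yield particles and Alix. Any masking has therefore only reduced the yield, and it could not create a reporter band.

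The calcium washes retain bound vesicles, and EDTA then releases them while leaving most nonspecifically stuck protein on the beads. Could aggregates, or calcium phosphate formed in the medium, carry the fusion through? I would expect those to appear with uncoated beads too, and those eluates are empty. In the final readouts, Alix and roughly 110 nm particles fit small vesicles, while absent calnexin argues against appreciable endoplasmic reticulum debris. The full-length band excludes free GFP as the source of the signal, and its absence from parental eluates establishes antibody specificity. Since intact CD63 spans the membrane four times, a vesicle is much its likeliest carrier.

I would conclude that the reporter cells release full-length CD63–GFP in small, phosphatidylserine-exposing extracellular vesicles, and that parental cells release similarly sized vesicles without it. This answers the question posed, although it does not tell me what fraction of vesicles is labelled or whether they arose from endosomes or the plasma membrane.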